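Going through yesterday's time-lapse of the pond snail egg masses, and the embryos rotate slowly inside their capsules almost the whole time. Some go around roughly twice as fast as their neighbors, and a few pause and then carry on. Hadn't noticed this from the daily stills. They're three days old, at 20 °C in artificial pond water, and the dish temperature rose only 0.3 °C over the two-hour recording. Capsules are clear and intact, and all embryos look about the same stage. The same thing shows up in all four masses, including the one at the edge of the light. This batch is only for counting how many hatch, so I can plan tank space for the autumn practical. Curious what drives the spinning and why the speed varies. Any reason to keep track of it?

The spinning is normal, and it's a good sign that the embryos are alive and developing. Bands of cilia on the embryo beat against the capsule fluid and turn it round, starting well before it can crawl. This stirs the fluid and helps oxygen reach the embryo from the capsule wall.

The speed varies because the ciliary beat does. In pond snails such as Lymnaea and Helisoma, a pair of early sensory neurons releases serotonin onto the ciliated cells, producing bursts of faster rotation, and low oxygen increases that drive. Embryos deep in a mass may therefore turn faster than those at its edge, while small differences in stage and in how each sits in its capsule add more spread. Twofold differences and occasional pauses are unremarkable. A 0.3 °C rise is too small to matter, and seeing the same thing at the edge of the light argues against a lamp effect. If your frames are many seconds apart, the apparent speeds may also mislead, because an embryo can complete a turn between them.

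There's no reason to track it for a hatch count. Carry on with the daily stills, count the embryos in each mass now while they're easy to see, and change the water every two or three days. Expect hatching roughly two to three weeks after laying at 20 °C, depending on species, and spread over several days. Rotation gives way to crawling inside the capsule as they develop, so don't score that slowing as death. Dead embryos stop growing, turn opaque and break up.

Keeping each mass in its own covered dish makes the final count easier, and it's simpler to subtract the embryos left in the jelly than to find every tiny hatchling. Allow for some losses after hatching when you plan the tanks. Do save the clip, though, as it would make a nice demonstration of ciliary movement for the autumn practical.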